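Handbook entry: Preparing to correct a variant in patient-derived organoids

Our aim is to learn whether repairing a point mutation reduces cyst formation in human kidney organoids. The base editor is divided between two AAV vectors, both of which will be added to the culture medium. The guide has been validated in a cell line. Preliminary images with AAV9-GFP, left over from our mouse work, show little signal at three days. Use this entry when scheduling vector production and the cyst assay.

1. Try AAV6 before packaging the editor. It tends to label kidney cultures far more widely than AAV9 or AAV2, so faint GFP need not mean slow expression.
2. Compare capsids carrying matched reporters at 100,000 genomes per cell, because supporting evidence is sparse. At 72 hours, check flow counts and organoid interiors against untreated controls.
3. Package both halves in the winner, since each cell needs both.
4. Measure editing over several weeks before interpreting cysts. Even with AAV6 it may reach only a few percent, so persistent cysts would not exonerate the mutation.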